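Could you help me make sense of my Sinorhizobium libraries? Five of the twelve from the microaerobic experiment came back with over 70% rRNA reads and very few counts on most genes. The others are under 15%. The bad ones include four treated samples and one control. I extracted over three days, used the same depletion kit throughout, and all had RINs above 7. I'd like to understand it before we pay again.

Most likely depletion failed in one batch, leaving few reads for mRNA. RIN wouldn't reveal that.

- Match the five against extraction day and depletion batch. Clustering by extraction suggests salt or ethanol carryover, so clean up the RNA again.
- Check for overloading by remeasuring with Qubit, and stay well within the kit's input range.
- Map the residual rRNA. Particular surviving regions suggest poor probe coverage, needing extra probes, while uniform coverage suggests a failed reaction. Sinorhizobium's naturally fragmented 23S can complicate depletion.

Redeplete leftover RNA from two bad samples and one good one, and sequence shallowly before committing. If the existing libraries have low duplication among mRNA reads, sequencing three to five times deeper is an alternative. Avoid simply dropping the five, since four are treated.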